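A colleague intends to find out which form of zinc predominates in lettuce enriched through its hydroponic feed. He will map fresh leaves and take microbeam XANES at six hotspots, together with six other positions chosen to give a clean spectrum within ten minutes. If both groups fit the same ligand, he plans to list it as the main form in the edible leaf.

The comparison positions must give a clean spectrum within ten minutes, which means they too are selected for zinc content. Both groups could sit toward the bright end of the map and agree without describing most of the metal.

In zinc-rich spinach from smelter soil, spectra on and off hotspots can differ little even though hotspots resemble zinc histidine and ground leaf is nearer zinc malate. Selection of enriched points may explain that, as may grinding or beamline differences. Lettuce need not behave the same way, but he should check.

He should mark his twelve positions on the map's intensity histogram, allowing for thickness, and report their relative loading. In the same session, he should measure a broad intact area, grind it and measure it again, using zinc foil calibration and common standards throughout. A broad spectrum that his points cannot reproduce in any mixture indicates overlooked zinc, while a shift after grinding indicates a preparation artifact.

The plan should go ahead with those additions, and the claim about the edible leaf should rest on the bulk measurement.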